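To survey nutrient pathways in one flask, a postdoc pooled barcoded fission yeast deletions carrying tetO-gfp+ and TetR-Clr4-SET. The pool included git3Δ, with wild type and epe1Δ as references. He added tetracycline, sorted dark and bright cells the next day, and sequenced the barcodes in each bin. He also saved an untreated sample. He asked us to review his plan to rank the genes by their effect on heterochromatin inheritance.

The usual analysis scores each barcode's late dark fraction, perhaps divided by its starting value, but this assumes that every mutant began with comparable chromatin. Before tetracycline, git3Δ already silences this reporter poorly, as do cells in low glucose. Both lower Epe1 and increase native boundary spreading, yet neither reproduces the intact baseline of epe1Δ. His ranking could therefore mistake weak initial silencing for forgetting. The evidence is narrow and the cause unknown, so he should check his own strains using these reasoned, though unvalidated, steps.

1. Run candidates individually without tetracycline before any further sorting. Set the off gate at the 99th percentile of GFP-negative cells, and compare complete distributions with silenced wild type and an unsilenced control. This matters most, because two bins conceal shifts within a bin.
2. Rank only strains with matching baselines, using final off fraction divided by initial off fraction. Compare by doublings as well as hours, since slow growers can appear persistent.
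3. List shifted strains as defective in initial silencing, with inheritance unresolved. Division cannot make their chromatin equivalent and is unstable when few cells start dark. Their late dark reads should not be labeled memory.
4. If a mutant has a distinct dark population, consider sorting it before release, verifying H3K9 methylation by ChIP, and growing it with and without tetracycline. The answer applies only to those cells.
5. Assess Epe1 function using ade6+ just beyond the mating-type boundary, by colony color and RT-qPCR. Expect git3Δ to enhance silencing less than epe1Δ does. This demonstrates spreading, which does not establish inheritance.
6. Confirm the route through Epe1. At the boundary, epe1Δ git3Δ should resemble epe1Δ, while adding cgs1Δ to git3Δ should raise Epe1 and reduce spreading. Measure the protein, because RNA-seq would miss this translational control.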